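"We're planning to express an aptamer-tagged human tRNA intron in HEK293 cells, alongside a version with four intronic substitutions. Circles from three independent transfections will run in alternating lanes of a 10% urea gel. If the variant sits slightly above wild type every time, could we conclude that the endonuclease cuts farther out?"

"Uneven running across the gel needn't concern you, since alternating lanes would expose it. However, you would be assigning one cause to a measurement that has several. Migration depends on form as well as length, and rings may not unfold fully in denaturant. A difference in form would repeat just as faithfully as a difference in size. Your substitutions lie within the ring, so you could end up reporting added exon bases that aren't there.

"A fly tRNA intron circle can be consistently slowed by a few substitutions while keeping its junction, and can form a doublet that yields a single junction sequence. The probable reasons, both untested, are conformation and base modification. I would suspect the same of human circles until you've checked.

"Amplify cDNA across each junction with divergent primers, and sequence several clones. Cuts farther out should put exon bases in the circle. Without those sequences, say only that the variant migrates more slowly for an undetermined reason, and leave out even 'consistent with altered cleavage'."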